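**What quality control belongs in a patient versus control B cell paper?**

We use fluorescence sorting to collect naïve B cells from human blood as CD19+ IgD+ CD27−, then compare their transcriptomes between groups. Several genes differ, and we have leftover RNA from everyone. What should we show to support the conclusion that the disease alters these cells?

Most people would rerun the sorted cells, but hidden memory cells pass the same markers twice. Instead, sequence each donor's receptors and compare the proportion that are switched or substantially mutated. If groups differ, run a sensitivity analysis including that proportion.

Memory content can approach a third with computational CITE-seq gating and shifts with disease. Sorts like yours appear much purer, for unknown reasons, but labs disagree, so check yours.

Reserve CD20/CD21/CD24 refinement for proven contamination. It reduces yield, has only been tried computationally, and does not cure disease confounding.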